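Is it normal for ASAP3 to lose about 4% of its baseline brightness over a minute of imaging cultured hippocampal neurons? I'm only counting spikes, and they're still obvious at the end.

Yes, losing 4% over a minute is normal, mild photobleaching for ASAP3. With spikes still obvious at the end, there is no reason to change your imaging settings.

To keep the drift from affecting automated counts, divide the trace by a running median of about 0.5 to 1 second and set your detection threshold relative to the noise. If you record the same neuron repeatedly, turn off the excitation between trials so that it stays bright and healthy for longer.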